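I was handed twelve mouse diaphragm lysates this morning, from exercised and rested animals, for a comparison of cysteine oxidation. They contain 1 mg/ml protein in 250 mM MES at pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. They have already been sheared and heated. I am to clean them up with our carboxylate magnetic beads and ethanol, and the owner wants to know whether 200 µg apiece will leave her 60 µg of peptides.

My first instinct is to budget for heavy loss, because the beads and the SDS-coated proteins are both negative and the usual SP3 instructions call for at least pH 7. But I would be reasoning about protein in water. In roughly 63% ethanol, these unfolded proteins apparently lose some detergent and aggregate onto the beads. Even albumin, so soluble when folded, should be over 90% captured from this buffer. I will leave both the pH and the N-ethylmaleimide alone.

Each 200 µl gets 40 µl of beads at 50 µg/µl and five minutes of mixing, followed by 400 µl of absolute ethanol, five minutes of shaking and two on the magnet. Two 80% ethanol washes precede digestion.

That should put around 180 µg or more on the beads. Subsequent handling may leave nearer 100 µg of peptides, which still meets her need. Since these are only estimates, I will run the first supernatant on a gel beside an equivalent portion of input diluted tenfold. The supernatant lane should be no darker.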